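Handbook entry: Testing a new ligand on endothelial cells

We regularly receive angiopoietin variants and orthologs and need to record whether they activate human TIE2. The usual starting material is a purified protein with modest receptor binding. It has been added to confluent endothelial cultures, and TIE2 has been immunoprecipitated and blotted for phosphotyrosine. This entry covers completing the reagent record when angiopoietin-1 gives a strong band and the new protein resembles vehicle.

Do not enter "inactive" until you have measured phosphorylation within cell-cell junctions. A weak ligand may activate only a small pool there, which the blot averages with all the remaining receptor. A strong angiopoietin-1 band does not show that you could detect this.

1. Grow TIE2-expressing cells to confluence on coverslips, because the measurement requires cell contacts.
2. Treat for one hour with a dose series starting around a few hundred ng/mL. Include vehicle for baseline, angiopoietin-1 for activation and angiopoietin-2 for recruitment with little activation.
3. Fix and co-stain for total TIE2, phospho-TIE2 (Tyr992) and nuclei. Keep imaging settings identical and unsaturated so intensities are comparable.
4. Outline several hundred junctions per condition between randomly chosen cells. Work blinded, with the phospho channel hidden, so bright spots cannot guide you.
5. **Subtract background from both channels and divide phospho-TIE2 by total TIE2 inside each outline.** This is the essential step. The outline excludes unresponsive receptor elsewhere, and the division corrects for receptor that has merely accumulated.
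6. Repeat in at least three independent experiments. Count experiments as replicates, since junctions on a coverslip are not independent. Vehicle variability indicates the smallest increase you can detect.
7. Verify specificity with TIE2 knockdown or soluble TIE2, since antibodies can cross-react. Seek functional support, such as TIE2-dependent lumen enlargement in spheroids in fibrin.
8. Record a reproducible increase with a nearly flat parallel blot as "weak, junction-localized agonism." Record "inactive under the tested conditions" only if imaging is also negative and the controls worked. Mostly monomers and dimers on a nonreducing gel may help explain weak activity.

Always note the cells, lot and dose. This approach rests on a few ligands in TIE2-overexpressing umbilical vein cells and has no universal fold-change cutoff.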